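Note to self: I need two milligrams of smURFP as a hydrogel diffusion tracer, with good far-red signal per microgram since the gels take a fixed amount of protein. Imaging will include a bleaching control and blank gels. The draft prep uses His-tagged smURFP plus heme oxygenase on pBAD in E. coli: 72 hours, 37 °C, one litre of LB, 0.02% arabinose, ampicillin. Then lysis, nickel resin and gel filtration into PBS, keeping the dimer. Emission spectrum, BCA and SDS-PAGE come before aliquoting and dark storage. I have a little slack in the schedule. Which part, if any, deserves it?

Two milligrams is a modest demand on a litre of E. coli, so protein yield is unlikely to be limiting. Ampicillin will be destroyed long before 72 hours, and some strains consume arabinose, but even mediocre expression should suffice. Nickel resin and gel filtration address contaminants and aggregates, while the imaging controls cover bleaching and gel background.

What sets the signal per microgram? smURFP fluoresces only after attaching biliverdin, which here must come from the cells' own heme. Heme oxygenase provides the conversion, but nothing in the draft boosts the heme supply, and the reaction needs oxygen, which is scarce in a dense culture. Polypeptide production can easily outrun it. The long incubation helps, yet a substantial share of the protein could remain empty.

Would the planned checks notice? Empty protein binds nickel, can dimerise, and counts fully in BCA and on a stained gel. Being dark, it also leaves the shape of the emission spectrum unchanged. A preparation with chromophore in only a fifth of its dimers could pass everything while wasting most of each gel's protein allowance.

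How much pigment would close the gap? At roughly 32 kDa per dimer, two milligrams is about 60 nanomoles, with 120 nanomoles of sites. That corresponds to only about 70 micrograms of biliverdin, so even a severalfold excess costs less than a milligram. Attachment takes hours, which suits the available slack, and free biliverdin is about fifty times lighter than the dimer, so the planned column should remove it. Filling every site need not maximise brightness, however, so fluorescence should determine the dose.

Spend the spare time on chromophore loading between the nickel step and gel filtration. Incubate small, equal portions of eluate overnight in the dark with zero, half, one and three equivalents of biliverdin per monomer, then compare their fluorescence after equal dilution. If the signal rises, treat the bulk with the brightest condition before the column. If it does not, carry the untreated eluate forward as drafted.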